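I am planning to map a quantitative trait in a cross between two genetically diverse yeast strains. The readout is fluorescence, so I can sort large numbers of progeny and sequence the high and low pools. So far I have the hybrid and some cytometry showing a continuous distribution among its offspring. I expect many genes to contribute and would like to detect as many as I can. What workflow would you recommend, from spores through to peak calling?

Take the population through three meioses before you select anything. Parents often carry increasing and decreasing alleles close together, and after one meiosis these mostly stay paired and cancel. Crossing once and sorting hard can therefore miss much of the trait.

A locus of effect a beside one of effect b appears as a + b(1 − 2R), where R is the recombinant fraction. For close loci, R ≈ r(n + 1)/2 after n meioses, with r the single-meiosis value. Three meioses thus roughly double the visible effect of a balanced pair, while also improving resolution. Extra sorting mostly boosts signals that are already visible.

1. Sporulate the hybrid. Isolate spores, mate them randomly in bulk, and sporulate again. Repeat that cycle once more. Keep numbers high and avoid selection, which could discard alleles along with their neighbors.
2. Collect over a million haploids of one mating type, for instance with a fluorescent mating-type marker.
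3. Sort roughly 100,000 cells from each 5% tail of size-corrected fluorescence.
4. Regrow for about 20 hours and re-sort each pool in its own direction, twice. If pressed, sacrifice these sorts before a meiosis.
5. Sequence both pools, plus controls from before and after a sort that disregards fluorescence.
6. For each variant, compute G = 2Σ O ln(O/E) from the observed and expected allele-by-pool counts. Sign it by the frequency difference so opposing neighbors stay distinct, apply a tricube smoother over about 40 kb, and call maxima and minima.
7. Estimate the false discovery rate as control peaks divided by experimental peaks, trying absolute thresholds of 5 and 10.
8. Compare overlap with an independent replicate against permuted peak positions, since chance alone can match around a third.

The evidence is narrow, cancellation is inferred, and three meioses may not be optimal. Expect less gain with a few large, unlinked loci. Results also differ among labs, so run a one-meiosis pool in parallel to see whether your cross benefits.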